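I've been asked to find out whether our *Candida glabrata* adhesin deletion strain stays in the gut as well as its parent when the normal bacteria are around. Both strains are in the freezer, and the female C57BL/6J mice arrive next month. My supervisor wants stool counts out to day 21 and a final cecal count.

Antibiotic water is customary, but it would disturb the bacteria I need. I'll pilot the parent across several cages on chow and plain water, gavaging 10⁸ cells once. Cecal carriage may be only 10³ CFU/g at three weeks, so I'll plate undiluted homogenates to detect 200 CFU/g or less. That persistence is known from one facility, while elsewhere similar doses can inexplicably clear within days. I'll proceed only if most mice plateau through day 21 and separate saline controls stay negative. Otherwise, I'll check viability and sensitivity, knowing clearance could be genuine.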